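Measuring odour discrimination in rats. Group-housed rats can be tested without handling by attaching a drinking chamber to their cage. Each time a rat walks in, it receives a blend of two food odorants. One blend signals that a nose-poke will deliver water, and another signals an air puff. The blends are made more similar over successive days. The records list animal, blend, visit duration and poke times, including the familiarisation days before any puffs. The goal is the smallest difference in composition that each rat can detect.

Withholding counts as a hit with the punished blend and a false alarm with the safe blend. However, a rat that looks in and leaves at once probably never meant to drink. Treating such visits as trials drives both rates towards one, reduces d′ and makes the threshold too large. The most consequential choice is therefore which visits to score.

1. Draw duration histograms for safe visits with and without pokes, ideally from familiarisation, when there was nothing to avoid. Look for a narrow peak of short, pokeless visits beside a broad hump of drinking visits. Omit the filtering if that peak is absent or rats must deliberately start each trial.
2. Set a cutoff that covers the narrow peak and below which pokes are rare. Do this before seeing any d′ values, and use your own records, because timing varies between chambers.
3. Remove all visits below it, whichever blend was delivered and whether or not the rat poked. Retain longer visits without pokes.
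4. For each rat and blend difference, obtain the hit rate H and false-alarm rate F from the same days. Calculate each as (pokeless visits + 0.5)/(visits + 1), which keeps scores finite.
5. Calculate d′ = z(H) − z(F), where z is the inverse normal cumulative distribution, and interpolate the threshold at d′ = 1. Follow the criterion, −[z(H) + z(F)]/2, as well, since animals tend to withhold more as stimuli converge.
6. State thresholds from both the full and the filtered records, and try slightly shorter and longer cutoffs.

The size of the correction is not well established, and the filtered value is not ground truth. A rat may smell the punished blend and leave immediately, which is real discrimination. A larger excluded fraction for that blend suggests such exits. Filtering should chiefly lower F, so distrust it if H collapses.

Also examine poke latencies, because hesitation with the punished blend can reveal discrimination that yes-or-no scoring misses. After the hardest pair, return to an easy one. Recovery confirms that the rats were still following the task.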